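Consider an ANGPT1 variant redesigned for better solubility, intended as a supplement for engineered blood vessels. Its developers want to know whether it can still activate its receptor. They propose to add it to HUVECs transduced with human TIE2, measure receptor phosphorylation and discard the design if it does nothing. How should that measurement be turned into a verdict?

Most people would start by blotting immunoprecipitated TIE2 for phosphotyrosine. Lysis pools all the receptor, so if a fraction f sits at junctions and only its phosphorylation rises, by d, the overall rise is f × d. When f is small, real activation looks slight. This is only a possible explanation for mouse Angpt4's behaviour, but that ligand does blot weakly while activating junctional TIE2 in these cells.

To get at d, measure junctions alone. Treat confluent cultures for one hour with 500 ng/ml variant, alongside ordinary ANGPT1 and untreated controls. Stain and confocally image a few hundred junctions per condition, from random cells across repeats. Calculate R = phospho-Tyr992 TIE2 / total TIE2, and compare treated with untreated values.

Is this certain to reveal an active variant? No. It works for Angpt4, but its advantage for other ligands is unproven, so check it against parallel blots using the same antibody. Keep the design if R rises. If only ordinary ANGPT1 registers in either assay, test spheroid lumen enlargement before discarding it.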